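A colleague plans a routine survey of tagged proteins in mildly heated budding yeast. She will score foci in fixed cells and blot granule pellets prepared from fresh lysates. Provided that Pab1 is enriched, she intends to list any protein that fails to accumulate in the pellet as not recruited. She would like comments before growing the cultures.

That rule is unsafe. At 37°C, Pab1 is enriched in unfixed pellets while Tpk3-GFP is not, despite its foci in fixed cells. Crosslinking before lysis makes Tpk3 enriched. Since her proteins may differ, she should process each heated and control culture both unfixed and crosslinked, using 1% formaldehyde for 1 hour in ice water, then 0.1 M glycine. Where unfixed pellets show no enrichment, she should report both results. Fixation might generate clusters, so she should also image living cells and list those proteins as recruited only when heat induces foci there.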